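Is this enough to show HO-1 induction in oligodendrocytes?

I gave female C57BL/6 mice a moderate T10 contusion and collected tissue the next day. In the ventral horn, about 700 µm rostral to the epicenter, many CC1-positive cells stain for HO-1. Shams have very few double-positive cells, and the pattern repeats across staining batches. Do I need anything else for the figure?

You need independent evidence of cell identity. At that time and position, neurons can acquire CC1 staining, so your HO-1 could be neuronal. Shams lack this injury-dependent labelling, and repeating the stain would simply reproduce it.

The essential addition is SOX10. Count a ventral horn cell as an oligodendrocyte only when CC1 surrounds a SOX10-positive nucleus. Also run NeuN with CC1 and HO-1, and compare the proportion of CC1 cells carrying NeuN in injured and sham sections at matched levels. Watch for large somata with large, pale nuclei, since injured neurons may lose NeuN. Then calculate HO-1 positivity per mouse for each cell type and see whether the oligodendrocyte increase holds.

Analyse white matter separately. CC1 is still usable there after injury, but a result there cannot identify ventral horn cells.

This caution rests on limited observations, so your overlap counts will show how much it matters. Until then, the legend should say "grey matter cells of unresolved identity, possibly neurons."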